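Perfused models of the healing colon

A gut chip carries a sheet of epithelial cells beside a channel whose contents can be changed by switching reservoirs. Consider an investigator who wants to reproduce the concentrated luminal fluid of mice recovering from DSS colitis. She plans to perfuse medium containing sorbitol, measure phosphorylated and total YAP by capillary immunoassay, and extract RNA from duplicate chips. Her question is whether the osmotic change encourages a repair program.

The concentration in the reservoir can determine the direction of the answer. Conventional osmotic shocks of 0.2 to 0.5 M sorbitol activate LATS and increase inhibitory YAP phosphorylation. Near 0.1 M, the kinase OXSR1 restrains the Hippo kinases, phosphorylation declines, and target transcription increases, apparently without NLK. A strong shock therefore cannot stand in for a mild one.

The appropriate addition in mM is approximately the osmolality of injured fluid minus that of healthy fluid, in mOsm/kg. For regenerating mouse colon, this is about 100. The investigator should mix one volume of 1 M sorbitol in medium with nine volumes of medium and lyse 20 minutes after it reaches the cells. Control chips receive plain medium at identical flow. Reduced phospho-S127 and phospho-S381 relative to total YAP, together with increased CTGF and CYR61 transcripts, indicate activation.

Support for this pattern comes from transformed lines, and findings differ among laboratories. Each chip model should therefore be checked at 0, 0.05, 0.1, 0.2 and 0.4 M, with density and exposure time held constant.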